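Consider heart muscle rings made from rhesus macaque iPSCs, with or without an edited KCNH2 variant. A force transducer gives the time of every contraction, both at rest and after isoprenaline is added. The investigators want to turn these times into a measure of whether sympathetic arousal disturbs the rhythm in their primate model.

Beat times give intervals Iₖ = tₖ₊₁ − tₖ, whose spread is SD = √[Σ(Iₖ − Ī)²/(n − 1)]. As a simple model, write SD² = M + N, where M arises within muscle and N from nerve activity.

KCNH2 variants can make sympathetic neurons hyperactive, enlarging N. Bath isoprenaline probes only M and can shrink it, so steadier beating says nothing about N.

Measuring N therefore requires fusing variant-carrying sympathetic organoids to the rings for six weeks. Record a baseline, block cholinergic effects with 100 nM atropine, and excite the neurons with 30 µM nicotine. A transient disturbance affecting a fraction p of the intervals contributes only about pN, so analyze the first 30 seconds. Smooth acceleration also raises SD, so inspect traces for extra beats.

Compare changes from baseline in all-variant, all-control and control-muscle/variant-neuron rings. The last two differ only in their neurons. Propranolol cannot define N by subtraction, because neuronal irregularity can survive it.

The evidence is narrow and may not transfer to macaques. Check that nicotine accelerates innervated controls and leaves neuron-free rings unchanged.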